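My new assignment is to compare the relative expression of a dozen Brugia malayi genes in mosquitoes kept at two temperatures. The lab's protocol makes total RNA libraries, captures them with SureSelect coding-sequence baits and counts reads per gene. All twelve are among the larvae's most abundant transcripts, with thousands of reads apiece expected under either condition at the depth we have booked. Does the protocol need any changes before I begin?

Matching coverage to my question comes first, and these twelve genes will have plenty. Carried-through rRNA matters when coding reads run short, as with faint genes, because total RNA capture needs some two to six times more sequencing than capture after poly(A) selection. Labs see different results, so I'd check with a pilot before attempting a full gene survey.

For relative expression of well-covered B. malayi genes, however, total RNA is sufficient. I'll follow the existing protocol for both temperature groups and keep the booked depth.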